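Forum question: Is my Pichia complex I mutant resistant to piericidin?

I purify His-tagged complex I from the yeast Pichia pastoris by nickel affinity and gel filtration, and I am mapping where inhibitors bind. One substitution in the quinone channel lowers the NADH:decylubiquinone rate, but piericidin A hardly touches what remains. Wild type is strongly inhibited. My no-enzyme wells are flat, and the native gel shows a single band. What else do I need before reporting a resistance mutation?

Best answer: Repeat the assay with deamino-NADH (dNADH), because your mutant could be completely inactive. Pichia has an alternative NADH dehydrogenase, NDH2, which also reduces decylubiquinone and ignores piericidin. In Yarrowia, NDH2 can survive both of your columns, and neither a blank nor a native gel rules it out. Complex I oxidizes dNADH, whereas NDH2 essentially does not.

These Yarrowia conditions are a reasonable starting point, but check them with your wild type.

1. Run every preparation on SDS-PAGE. Look for an extra band near 60 kDa, allowing for species differences, and identify it by mass spectrometry.
2. Prepare 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C.
3. Add enzyme to 0.5 µg/mL and decylubiquinone to 200 µM, with and without 1 µM piericidin A.
4. Start with 200 µM dNADH, and run matching NADH wells alongside.
5. Fit the linear fall in A340 minus A380. Activity in µmol/min/mg is |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL).

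Take inhibited wild type with dNADH as your baseline. If the insensitive activity appears only with NADH, it points to NDH2. If the mutant's dNADH rate matches the baseline and piericidin does not lower it, you have no detectable activity. Do not normalize that rate to complex I content, since you would only be scaling background. Resistance becomes plausible only when the dNADH rate with piericidin clearly exceeds the baseline, and you should then confirm it by titration.

You cannot rescue the existing data by arithmetic. Carryover varies between preparations, so no fixed correction applies, and subtracting the mutant's insensitive rate would erase any real resistance. Your samples may prove free of NDH2, but only matching rates and inhibitor sensitivity with both donors, in every preparation, would justify staying with NADH.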